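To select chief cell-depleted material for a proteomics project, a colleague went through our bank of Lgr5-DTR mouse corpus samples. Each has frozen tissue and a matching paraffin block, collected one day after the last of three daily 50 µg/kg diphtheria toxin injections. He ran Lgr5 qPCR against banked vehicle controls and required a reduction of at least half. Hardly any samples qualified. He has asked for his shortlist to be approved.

I would withdraw the shortlist, because this filter may reject the very samples he needs. Bulk Lgr5 depends on both how many cells express it and how strongly they do so. When chief cells are killed over several days, stromal R-spondin 3 rises and apparently drives Lgr5 up in the remaining gland and isthmus. A corpus almost devoid of chief cells can therefore read the same as a control. Relaxing the filter to a smaller reduction would still be unsafe, as would screening by Lgr5 in situ hybridization.

He should select again from the whole bank:

1. Confirm harvest times in the records. About 24 hours after the last dose is right, whereas markers are already returning by day three.
2. Section the blocks along the gland axis, using equivalent corpus regions.
3. Label gastric intrinsic factor (GIF) by immunofluorescence, with GSII lectin and Ki67 as costains. GIF is the deciding assay.
4. Score GIF+ cells per gland, keeping a separate column for GIF+GSII+ cells, which could be in transition or regenerating.
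5. Express each mouse's depletion as 1 − (GIF+ cells per gland ÷ vehicle mean).
6. Admit samples with almost no basal GIF+ cells, as long as the controls stain normally. Fix the cutoff using a few pilot blocks. A range of 80–90% is an unvalidated starting point.
7. Inspect the histology to make sure the cells themselves are gone, and look for extra Ki67 beside the loss. His existing cDNA should show lower Gif and higher Rspo3.

A sample meeting these criteria belongs in the project even with unchanged Lgr5. Because the evidence is modest and other groups' experience is mixed, he should also plot his Lgr5 values against the counts to see whether the mismatch holds in our bank.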